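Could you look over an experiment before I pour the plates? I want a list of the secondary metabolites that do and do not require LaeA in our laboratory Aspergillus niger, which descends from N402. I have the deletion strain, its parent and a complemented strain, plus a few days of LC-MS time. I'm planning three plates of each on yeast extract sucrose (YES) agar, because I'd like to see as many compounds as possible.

Make Czapek yeast autolysate (CYA) agar your main medium. In this lineage, the mutant loses most or all of its asperrubrol, atromentin and JBIR86 on CYA, yet produces all three on YES. Your present design could therefore list them as not requiring LaeA.

1. Set up every strain in triplicate on CYA. As capacity allows, add YES for the few compounds made only there, and liquid nitrate minimal medium, which reveals a large gain in one compound but misses atromentin and JBIR86.
2. Incubate the plates in darkness at 25 °C for seven days, then record agar pH.
3. Extract three plugs of about 0.6 cm² with ethyl acetate, dichloromethane and methanol. Dry the extract and inject it in methanol.
4. Tabulate mutant-to-parent peak ratios by medium, including increases, and check that complementation reverses the changes.
5. If the strains differ in pH, repeat with buffer before claiming direct regulation, since the losses might be a pH effect.

Report dependence medium by medium. Reserve "independent" for compounds made and unchanged on at least two contrasting media, and state which ones.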